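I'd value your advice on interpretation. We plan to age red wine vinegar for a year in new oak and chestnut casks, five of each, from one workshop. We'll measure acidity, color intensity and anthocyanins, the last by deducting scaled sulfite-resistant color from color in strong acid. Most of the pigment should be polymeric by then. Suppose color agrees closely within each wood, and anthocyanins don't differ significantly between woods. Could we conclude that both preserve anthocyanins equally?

Your conclusion would rest on finding no difference in a residue, the bit remaining after most of a reading has been taken away. Small shifts in either reading move such a residue by a large fraction of itself, and the resulting scatter can bury a real effect.

In your vinegar, polymeric pigment supplies the large deduction, and anthocyanins are the residue. In red wine after a year in matched new barrels, this estimate can have a coefficient of variation (CV) of 30–50%, probably through that magnification, while color intensity varies by about 3%. Close agreement in color would thus be no reassurance. With similar scatter, each of your means would be uncertain by around ±46%, and you could call the woods equivalent when one preserves a third more.

So equality wouldn't follow. In wine, even fixing one mean to ±15% this way can take dozens of barrels. I can only suspect the same of vinegar, but you can settle it by assaying year-old casks individually. Before adding casks or discarding the outcome, run those same samples by HPLC or the pH-differential method, which can give 3–10% in other wines for reasons still unknown. Choose the steadier assay, allow 2 × (2.8 × CV/d)² + 2 casks per wood, rounded up, to detect a difference of d percent, and report the confidence interval for that difference.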